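A cell biologist would naturally assume that strong stress gives the clearest test of stress granules, the RNA-protein clusters that stressed cells form. But in prostate cancer cells on an androgen blocker, knocking down the androgen receptor visibly delays granules only under mild stress. Strong stress probably overrides the receptor's help.

What I take from this reading is that the condition giving the most impressive response may leave a regulator nothing to adjust.

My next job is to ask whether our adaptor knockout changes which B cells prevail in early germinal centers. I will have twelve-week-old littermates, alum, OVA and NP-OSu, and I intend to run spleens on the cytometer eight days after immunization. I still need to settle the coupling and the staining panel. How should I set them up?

My instinct is to load OVA with NP for a big, clean population, but that would be my version of excessive stress. At around 17 or more NP per OVA, NP binders already overwhelm their rivals in normal mice. The knockout could hardly exceed that, and I might drop a gene that matters.

I need sparser conjugates that let both specificities coexist. I will couple overnight at NP-OSu:OVA molar ratios of 1:1, 5:1 and 10:1, dialyze, and measure the loading. The targets are particular to this antigen: about three NP favors OVA binders, and about nine favors NP binders. After checking that switch in wild-type mice, I will give both conjugates to separate groups of each genotype, stain with NP-PE and OVA tetramers, and compare ratios. Lost restraint should push the first toward OVA and the second toward NP.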